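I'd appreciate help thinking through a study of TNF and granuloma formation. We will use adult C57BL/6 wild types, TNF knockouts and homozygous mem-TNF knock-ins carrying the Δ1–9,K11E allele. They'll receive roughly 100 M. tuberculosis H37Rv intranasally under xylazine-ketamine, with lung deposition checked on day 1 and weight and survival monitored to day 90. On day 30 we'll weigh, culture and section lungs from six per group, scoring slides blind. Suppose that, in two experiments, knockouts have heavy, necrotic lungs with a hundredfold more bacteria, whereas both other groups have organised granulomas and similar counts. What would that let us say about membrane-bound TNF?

The natural reading is that membrane-bound TNF is sufficient to organise granulomas and restrain bacterial growth through day 30, with soluble TNF dispensable for those outcomes.

That would fail if the knock-ins still released enough soluble TNF to protect themselves. However, Δ1–9,K11E alters the cleavage region specifically to prevent shedding while retaining activity at the cell surface, so this is an unlikely explanation. Could six mice per group be hiding a defect? They might miss a two- or threefold rise in counts, but hardly anything approaching the knockouts' hundredfold, especially across two experiments with deposition checked and slides scored blind. Any knockouts dying before sampling would probably be the sickest, making you understate the contrast.

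So the reading holds. You could say that membrane-bound TNF, without normal shedding, supports granuloma formation, prevents the necrosis seen in knockouts and gives approximately wild-type bacterial control during acute infection. Your weight and survival records will show whether that protection lasts to day 90.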